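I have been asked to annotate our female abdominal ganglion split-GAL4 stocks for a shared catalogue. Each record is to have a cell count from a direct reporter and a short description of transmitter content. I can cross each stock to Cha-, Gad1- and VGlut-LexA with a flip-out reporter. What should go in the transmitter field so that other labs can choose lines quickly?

A percentage would be the handiest entry, but it would claim that the intersection cells are among those counted in the parent. My counts will come from different flies carrying different reporters, so nothing guarantees that. There is a line in this very tissue whose three intersections add up to nearly two parents' worth of neurons. I don't know how many of our stocks behave that way, so the record format has to allow for it.

For each stock I'll count the parent and all three intersections, and list each mean with its spread and number of females. Then I'll set the sum of the intersections against the parent and flag any excess. I can't economise by crossing only to Gad1, because that count can look perfectly reasonable even when the total is far too large. Nor does a low count show that the cells belong to the parent.

Where users need a fraction, I'll take about six ganglia from each of the four genotypes and stain for reporter, nuclei and GABA, with the GABA antibody at 1:100. I'll keep the imaging the same throughout and have the files coded before I count. Every reporter cell gets scored as GABA-positive or GABA-negative, including those in the Gad1 intersection, since some of them won't stain.

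Next I'll repeat the sum within each staining class against the fresh parent count. If both classes fit, the note can read "nesting plausible, not verified". If there is still an obvious surplus, it will read "do not treat as subsets". In both cases the fraction comes from parent flies alone, as cells positive for both reporter and GABA divided by all reporter cells.

My template will therefore have four count fields, a mismatch flag and an optional field for the parent's stained fraction. I'm leaving out "percent cholinergic" and "other".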